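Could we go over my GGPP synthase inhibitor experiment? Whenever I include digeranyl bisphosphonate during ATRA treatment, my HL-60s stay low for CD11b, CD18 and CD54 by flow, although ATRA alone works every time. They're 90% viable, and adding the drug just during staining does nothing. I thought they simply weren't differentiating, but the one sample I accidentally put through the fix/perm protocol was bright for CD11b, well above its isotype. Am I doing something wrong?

Probably not. Your cells may be differentiating but failing to deliver CD11b to the surface. GGPP depletion impairs Rab prenylation and therefore trafficking, which could lower all three markers. However, one sample isn't proof, and myeloid cells normally store some CD11b internally.

Make the call by day 3 qPCR for ITGAM, ITGB2 and JAML on vehicle, ATRA, drug and combination cultures, using a stable reference gene. Induction resembling ATRA alone, well above drug alone, means the program is running, while failed induction indicates a block. Cytospins and NBT reduction could mislead, since nuclear lobulation and the respiratory burst can also depend on prenylation.

Repeat surface and fix/perm staining side by side, with Fc block and a fixable viability dye. Total CD11b near ATRA-only levels with low surface staining supports a trafficking defect. If permeabilized vehicle cells are equally bright, suspect background.

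To confirm, wash the drug out at 24 hours, restore ATRA and look for surface markers and burst on day 3, though recovery may be slower with your inhibitor. Also try rescue with about 10 µM GGPP to check the effect is on target.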